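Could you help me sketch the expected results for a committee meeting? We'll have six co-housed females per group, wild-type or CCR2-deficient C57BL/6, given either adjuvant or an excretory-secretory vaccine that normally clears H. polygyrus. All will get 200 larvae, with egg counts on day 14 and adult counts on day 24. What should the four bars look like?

Drawing four bars presumes that four groups get to the end, although half your mice have a defect in responding to injury and all face an invasive parasite. Getting rid of an invader and withstanding its damage are separate jobs. Cells that are unnecessary for the first can be essential for the second, and then their absence shows up as missing animals.

Your larvae break out of the gut wall around days 7–9, before either measurement. The adjuvant-only knockouts meet that with neither immunity nor normal monocyte recruitment, so their bar may be absent or rest on unrepresentative survivors.

Expect plenty of worms in wild-type controls and almost none in either vaccinated group. Vaccinated knockouts survive, but unvaccinated ones can die with intestinal bleeding during emergence. The evidence is thin, the mechanism is untested, and your colony's rate may differ.

Show the committee a survival panel beside the bars, and propose a small pilot in unvaccinated knockouts, with humane endpoints and close observation on days 6–10. If it shows mortality, collect that group and matched comparators on days 5–6, expecting no vaccine effect on larval numbers so early. Name the two vaccinated groups as your primary day 24 comparison, and label a missing bar "unavailable" so that nobody reads it as zero.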